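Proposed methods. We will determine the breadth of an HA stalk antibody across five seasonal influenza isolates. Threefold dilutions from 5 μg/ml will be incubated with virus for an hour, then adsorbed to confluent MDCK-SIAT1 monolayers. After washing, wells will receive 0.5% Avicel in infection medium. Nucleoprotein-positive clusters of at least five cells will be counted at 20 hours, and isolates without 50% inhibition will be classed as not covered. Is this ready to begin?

Review. The reagent is present for the opening of the process, while the score depends on its completion. Any design with that mismatch overlooks inhibition of the later steps, and a fixed cutoff then turns an underestimate into a false negative.

In this proposal, antibody meets incoming virions but is absent while infection moves to neighboring cells. An isolate with an EC50 of 1 μg/ml under continuous exposure could appear to need about 10 and be declared outside the antibody's range. The penalty can differ among isolates, so no single correction would rescue the table.

I would amend it before starting. Where foci are multicellular, the antibody in the overlay can supply most of a stalk antibody's measured potency, probably by disrupting the production and spread of progeny. Washout typically costs about tenfold and skipping preincubation next to nothing, though the support comes from one antibody in this cell line.

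Add antibody to every treated overlay at the full final concentration. For one isolate of each subtype, first compare continuous, overlay-only and washout exposure in triplicate, extending washout to about 100 times the usual EC50. Divide each EC50 by the continuous value. If the overlay-only ratio is near one, you may save work by removing the preincubation.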